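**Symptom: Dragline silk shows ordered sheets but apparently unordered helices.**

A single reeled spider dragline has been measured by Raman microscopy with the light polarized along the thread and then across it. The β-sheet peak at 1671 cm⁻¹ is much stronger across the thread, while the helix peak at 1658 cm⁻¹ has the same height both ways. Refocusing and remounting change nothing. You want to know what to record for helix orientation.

**Possible cause:** Axial α-helices favor the parallel spectrum at 1658 cm⁻¹, and axial 3₁-helices favor the perpendicular one. A thread containing both can look isotropic there despite being well aligned.

**Action:** Examine the helical bands at 1266, 1241 and 1416 cm⁻¹. Refit both spectra together over 1150–1750 cm⁻¹, keeping their relative intensities and sharing peak positions, widths and shapes. Convert heights to P = (I∥ − I⊥)/(I∥ + I⊥), and estimate errors from replicates and perturbed refits. Confirm that coil at 1640 cm⁻¹ gives roughly zero.

**Interpretation when 1658 cm⁻¹ stays flat:**

- Clear polarization at both 1266 and 1416 indicates oriented helices, probably of both types. Verify that 1266 holds when you alter adjacent peak widths.
- Record "consistent with random" only if every helical band is near zero with small errors.
- Other outcomes are inconclusive, including polarization at 1241 alone, which β-sheets can produce.

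**Caution:** It is not established how widely this cancellation occurs among silks. Solid-state ¹³C NMR can help show whether yours contains both helices.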